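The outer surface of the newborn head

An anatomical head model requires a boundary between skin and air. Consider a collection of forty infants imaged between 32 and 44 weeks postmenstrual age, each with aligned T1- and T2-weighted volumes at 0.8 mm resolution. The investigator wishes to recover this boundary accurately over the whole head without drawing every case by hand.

A second contrast is not always harmless. Supplying T2 to FSL Betsurf can roughly double neonatal scalp error, and the penalty persists at term. T1-only Betsurf does better, but simple thresholding typically matches its average while limiting gross local misses. Select the T1 intensity maximising w0 × w1 × (m0 − m1)², with w denoting each class's share of voxels and m its mean. Fill the resulting mask in every plane and retain its edge. Since support remains modest, confirm the choice against traced examples, examining maximum as well as mean distances.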